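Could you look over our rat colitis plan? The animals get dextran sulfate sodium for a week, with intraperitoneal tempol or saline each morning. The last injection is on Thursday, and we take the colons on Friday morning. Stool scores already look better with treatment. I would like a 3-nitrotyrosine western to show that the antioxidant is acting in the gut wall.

Add a Friday injection of tempol or saline, staggered so that each rat is euthanized 30 minutes later, and freeze the colon immediately. Score disease beforehand. Tempol is short-acting, and in inflamed mouse skin, nitrotyrosine drops within half an hour but rebounds by the next day, even when pathology improves. Your current schedule could therefore make an active drug look inert. That timing is unverified in rat colon, so pilot collections at 30 minutes, a few hours and just before the next dose, each with saline controls.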